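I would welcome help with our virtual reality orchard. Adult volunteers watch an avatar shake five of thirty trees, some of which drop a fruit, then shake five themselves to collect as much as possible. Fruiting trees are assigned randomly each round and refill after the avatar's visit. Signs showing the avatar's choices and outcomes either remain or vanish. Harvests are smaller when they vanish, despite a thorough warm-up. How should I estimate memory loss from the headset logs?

A small harvest can come from someone who remembers every tree visited. When signs vanish, a minority of well-trained adults may retrace all the avatar's choices, barren trees included, and averaging makes this resemble memory loss.

Sort your volunteers first. Set aside rounds where the avatar always succeeded, and count as habitual copiers those choosing its exact five trees in at least half the remainder. Check other cutoffs too. Compare copier proportions between conditions, and describe the harvest gap both including and excluding them. To learn why they copy, test tree and fruit recall separately.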